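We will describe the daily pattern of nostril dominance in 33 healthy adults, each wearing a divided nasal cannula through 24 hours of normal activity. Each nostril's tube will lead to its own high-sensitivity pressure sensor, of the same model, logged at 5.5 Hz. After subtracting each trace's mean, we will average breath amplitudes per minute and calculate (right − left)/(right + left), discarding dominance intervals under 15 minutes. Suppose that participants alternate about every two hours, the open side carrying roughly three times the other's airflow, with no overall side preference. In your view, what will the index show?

Your sensors respond to the pressure that moving air produces at each prong, so anything that changes that coupling could resemble dominance. Unequal channel gain is the obvious candidate, and subtracting the mean removes offset without correcting gain. However, a 10% mismatch shifts the index by only about 0.05 near balance, and by less during strong dominance. It would take a severalfold mismatch to hide your reversals, which is unlikely with sensors of the same model. Prong placement could produce larger errors in individuals, but these should mostly vary in direction between people.

If there were no nasal cycle, unequal channels would give a flat, displaced index, with occasional steps when the cannula moved. They would not give repeated reciprocal swings every couple of hours. Changes in breathing depth affect both sides and largely cancel in the ratio. Mouth breathing or a dislodged cannula could make the ratio erratic, so flag minutes when both signals are tiny.

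The other consideration is scale. Cannula pressure rises roughly with the square of flow, so a threefold flow difference, corresponding to a flow index of 0.5, could give a pressure ratio approaching nine and an index near 0.8. The exact value depends on nostril and prong geometry. This affects the reported strength of dominance, but preserves its sign and the timing of reversals.

I would expect the index to show the real cycle clearly, alternating between positive and negative stretches of about two hours, with a group mean near zero and roughly equal time on each side. Plateaus should lie at roughly ±0.5 to ±0.8, probably toward the upper end for raw pressure, and the 15-minute rule should mainly remove flicker around transitions. Call it a pressure index unless you linearise it against flow, and swap the sensors between sides in some participants before interpreting any small overall side preference.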